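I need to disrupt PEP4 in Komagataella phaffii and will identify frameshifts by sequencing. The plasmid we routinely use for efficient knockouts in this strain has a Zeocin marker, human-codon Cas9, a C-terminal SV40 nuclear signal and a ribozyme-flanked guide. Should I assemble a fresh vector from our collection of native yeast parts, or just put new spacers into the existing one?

A foreign address signal is worth a moment's thought, because proteins can be made properly and still stop short of their destination. In darkened leaf cells, for instance, a chloroplast membrane protein can remain in the organelle's fluid, probably for want of a light-generated gradient.

Too little nuclear delivery, or conversely a toxic excess, might explain why MAD7 edits your yeast poorly with SV40. The host's Set7 signal can improve it more than tenfold, and anyone adopting MAD7 should screen signals and coding sequences together, since host recoding can make matters worse.

For that trouble to arise, though, the combination of protein, signal and host must deliver too little enzyme. Yours is Cas9 with SV40, which already edits this strain and so must reach its nucleus. A new spacer changes none of the three. Keep the plasmid, insert your spacers, and sequence colonies as usual.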